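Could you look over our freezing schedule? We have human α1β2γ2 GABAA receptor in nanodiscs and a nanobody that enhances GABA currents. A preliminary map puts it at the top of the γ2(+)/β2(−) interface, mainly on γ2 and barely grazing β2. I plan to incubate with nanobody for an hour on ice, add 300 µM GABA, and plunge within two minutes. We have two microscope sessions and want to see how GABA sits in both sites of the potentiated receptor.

Reverse the additions for your main sample. Preincubate with GABA, then add nanobody while keeping GABA at 300 µM, and write down both times. A potentiator given a head start may close a pocket while it is still empty, after which a normally saturating dose may fail to fill it before freezing.

The grazing contact tells you where to look. That β2 subunit carries loop C for the GABA site on its opposite face, so this site is at risk despite its distance from the nanobody. The other β2 site should fill in either order.

Use the second session for your original schedule. Process both datasets in C1, set each map's contour on GABA at the uncontacted site, and examine the contacted site at that setting. Make sure its side chains are similarly resolved, and build only ligands you can see. Measure lid closure separately against agonist-bound and antagonist-bound references.

If the closed pocket lacks GABA only under your original schedule, that supports blocked entry. The precedent is slim, so your nanobody may behave differently.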